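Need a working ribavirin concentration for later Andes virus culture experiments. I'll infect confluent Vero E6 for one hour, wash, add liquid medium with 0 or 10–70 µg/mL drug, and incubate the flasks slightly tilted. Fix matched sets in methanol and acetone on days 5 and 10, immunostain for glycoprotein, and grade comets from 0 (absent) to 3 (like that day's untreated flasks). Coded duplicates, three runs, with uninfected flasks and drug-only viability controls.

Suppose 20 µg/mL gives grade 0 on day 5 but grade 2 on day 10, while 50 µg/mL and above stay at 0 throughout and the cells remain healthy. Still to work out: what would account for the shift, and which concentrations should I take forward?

Comets form when released virus drifts through the liquid and seeds new infection, so their appearance depends on both virus output and time. A concentration that slows production can leave no visible tails on day 5 yet allow plenty by day 10. The untreated flasks may also be approaching their maximum by then, letting a delayed culture close the gap in relative grade.

One concern is that a coarse glycoprotein staining score need not track infectious yield. It cannot give you a precise inhibitory concentration, and grade 0 may conceal small foci or low output. However, a comet requires infectious spread, and your contrast is between obvious comets and none, sustained across several higher doses. Scoring would have to miss substantial spread in all those flasks to reverse the ranking, which is unlikely when the same stain detects it at 20 µg/mL. Healthy drug-only cells also argue against monolayer loss explaining the absence.

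Drug loss or resistance could produce late breakthrough, but neither is needed. Ribavirin is fairly stable in solution, although some decline in effective exposure over ten days is possible. Resistance arising reproducibly within a single short passage is much less likely than ordinary growth under incomplete inhibition.

The likeliest reading is that 20 µg/mL partially inhibits replication and delays spread, while 50 µg/mL suppresses detectable spread for the full ten days. Take 50 µg/mL, about 205 µM, forward as your working concentration, with 60 or 70 µg/mL if you want a margin. Keep 20 µg/mL only as a deliberately partial dose. If 30 or 40 µg/mL also stays at grade 0 on day 10, it could serve as a lower option. Titrate the supernatants once if later work needs a stated reduction in infectious virus, and recheck the dose if you substantially change the inoculum, cell type or duration.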